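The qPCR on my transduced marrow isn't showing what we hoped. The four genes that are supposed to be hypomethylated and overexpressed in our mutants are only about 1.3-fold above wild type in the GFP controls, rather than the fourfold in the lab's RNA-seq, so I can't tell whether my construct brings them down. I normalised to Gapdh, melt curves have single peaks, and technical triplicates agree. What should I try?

My best bet is that your cultured, transduced cells no longer match those used for the RNA-seq. If that used fresh or sorted cells, differentiation or regained methylation in culture could have shrunk the difference before your construct had anything to correct.

1. Run fresh mutant and wild-type cells, sorted as for the RNA-seq, beside cultured untransduced and GFP cells of both genotypes. Include the original sequencing RNA if any survives. Losing the difference in untransduced cells implicates culture, while losing it only with GFP implicates transduction, so lower the viral dose.
2. If culture is responsible, harvest earlier, trying days 4 and 7 after transduction, and sort GFP-positive cells of the matching population. Take DNA too, to see whether the controls are still as hypomethylated as fresh cells. Mutants that retain functional DNMT3A, such as R878H/+ or Dnmt3b-null, can partly remethylate over two weeks in cytokines, probably because DNMT3A stays high, whereas Dnmt3a-null cells barely move. Expression doesn't always follow methylation, so check whether the two change together at your four genes.
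3. If even the original RNA gives 1.3-fold, suspect the assay. Normalise to Hprt and Tbp together, include no-RT controls, and check that primers are 90 to 110% efficient and detect the right isoforms. Clean melts and tight triplicates don't test these things.
4. If only the original RNA gives fourfold, check the per-mouse counts for outliers and compare ages and sorting gates.

Hold off judging the construct until the controls separate clearly. If they never do in culture, transplant transduced cells and sort them after engraftment.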